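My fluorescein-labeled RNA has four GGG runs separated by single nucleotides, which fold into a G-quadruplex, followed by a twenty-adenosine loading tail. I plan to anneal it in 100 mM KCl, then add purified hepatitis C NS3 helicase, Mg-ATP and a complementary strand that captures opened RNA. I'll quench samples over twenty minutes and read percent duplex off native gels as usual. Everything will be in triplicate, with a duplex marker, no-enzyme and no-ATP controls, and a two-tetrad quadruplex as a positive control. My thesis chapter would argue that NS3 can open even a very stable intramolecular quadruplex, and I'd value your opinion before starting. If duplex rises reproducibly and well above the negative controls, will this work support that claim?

Three stacked tetrads with single-nucleotide loops make an exceptionally stable RNA fold in 100 mM KCl. It can still open occasionally, and the capture strand accumulates those events, but the no-enzyme control measures that. The no-ATP control likewise covers annealing promoted by protein binding. Neither process would explain a rise well above both.

NS3 could also unwind the product duplex by loading on the adenosine tail. That would lower the yield, so it could hide activity but would not create a false positive.

The harder question is which molecules become duplex. An annealed preparation can include strands with a missing or damaged guanine, incompletely folded forms and intermolecular assemblies. Suppose these make up a tenth of the label. They could be stable enough to resist the capture strand alone, yet yield to NS3 just as the two-tetrad control does. Duplex might then climb from one percent to ten, dependent on both enzyme and ATP, without a single intended quadruplex opening. The assay selects for the easiest substrates, and a low background makes their contribution look impressive. Triplicates would reproduce it, and the product would run with the duplex marker. Only conversion exceeding that minority would implicate the stable fold.

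A trace of another helicase in the enzyme preparation would also be ATP-dependent, and trapping would accumulate its turnovers. This is less likely, but matters most when the yield is small.

A reproducible rise above the controls would therefore not by itself support the claim. That limitation is quite certain, although the size of any susceptible minority is unknown. Run the experiment with two precautions. First, establish that the RNA is predominantly one monomeric, potassium-stabilized species, using native gels and melting across RNA concentrations. Second, require conversion of most of the total RNA, adding fresh enzyme and ATP if the curve levels off early. A persistent low plateau would support only the statement that NS3 opens a subpopulation of unknown structure.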